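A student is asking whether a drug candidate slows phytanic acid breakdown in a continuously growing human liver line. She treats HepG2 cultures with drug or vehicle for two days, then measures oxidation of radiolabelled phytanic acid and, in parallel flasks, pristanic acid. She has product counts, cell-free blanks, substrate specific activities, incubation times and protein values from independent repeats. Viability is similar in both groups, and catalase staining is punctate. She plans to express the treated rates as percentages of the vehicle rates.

Question 1. When would vehicle-treated liver cells be a misleading baseline for this assay, and is that so here?

Answer. They mislead when the pathway is already defective. The SV40 large T-immortalized IHH line lacks PEX7, so it cannot import PTS2 proteins such as phytanoyl-CoA hydroxylase. Its α-oxidation is markedly reduced even though catalase staining and β-oxidation look normal. This student is using HepG2, which imports PTS2 proteins and is a suitable model for α-oxidation. The low plasmalogens of some HepG2 stocks would matter in an ether lipid project, but she is not measuring those. Her planned comparison is right, and she needs no change of cells or PEX7 testing.

Question 2. How should she get from counts to a drug effect?

Answer. She should follow the ordinary calculation for each substrate.

1. Subtract the cell-free blank from each flask's product counts, expressed in disintegrations per minute (dpm).
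2. Divide by the specific activity in dpm per pmol, correcting for any fraction of the sample left uncounted.
3. Divide by incubation time and protein to obtain pmol per hour per mg protein.
4. Average replicate flasks within each condition and repeat.
5. Divide each treated rate by the vehicle rate from the same repeat and multiply by 100.
6. Summarize these percentages with a confidence interval, counting each independent repeat once.

Question 3. How should she interpret the outcome?

Answer. A reproducible fall in phytanic acid oxidation with unchanged pristanic acid oxidation would point to an effect on α-oxidation, although it would not identify the drug's target. A fall in both would suggest something broader, such as altered fatty acid uptake or peroxisome function. If neither changes and the intervals are narrow, she can report no appreciable effect at that dose and exposure.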